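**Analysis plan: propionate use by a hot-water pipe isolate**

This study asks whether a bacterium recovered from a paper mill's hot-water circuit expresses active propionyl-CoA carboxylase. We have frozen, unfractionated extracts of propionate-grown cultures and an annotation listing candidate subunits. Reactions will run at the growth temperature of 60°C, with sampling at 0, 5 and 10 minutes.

Any methylmalonyl-CoA peak reflects formation minus loss, and hydrolysis alone can erase it in hot extract. Our primary readout will therefore be free [¹³C]methylmalonate formed from 40 mM NaH¹³CO₃.

Stopped samples will be dried under nitrogen without hot acid, treated with MTBSTFA and anhydrous acetonitrile (1:1, 70°C, 30 minutes), and analyzed by GC-MS. Standards will establish separation from succinate and the natural m/z 290/289 ratio, approximately 0.24. We will score activity as present, without assigning a rate, if excess 290 signal increases over time and depends on ATP and propionyl-CoA.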